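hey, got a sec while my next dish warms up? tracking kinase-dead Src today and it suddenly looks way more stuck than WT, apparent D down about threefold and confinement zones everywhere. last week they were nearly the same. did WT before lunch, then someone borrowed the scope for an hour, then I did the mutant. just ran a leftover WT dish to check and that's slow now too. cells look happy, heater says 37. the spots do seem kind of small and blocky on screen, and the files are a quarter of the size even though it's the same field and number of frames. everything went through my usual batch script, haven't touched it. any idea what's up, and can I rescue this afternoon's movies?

It sounds like the camera got left on 2×2 binning, which explains the blocky spots and quarter-size files. Your script still assumes the old pixel size, so distances come out halved and D drops about fourfold, close to what you see. That also creates false confinement. The movies are very likely rescuable.

1. Compare image dimensions or metadata from before and after lunch. Half the width and height confirms it.
2. Before the next dish, reset to 1×1. Check exposure, frame interval, gain, laser power and TIRF angle too, in case those changed.
3. Rerun the afternoon's raw movies through a copy of the script with the pixel size doubled and the actual frame interval. Redo detection and linking, halving settings given in pixels, such as spot radius and maximum jump, and retuning the intensity threshold.
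4. Compare the corrected leftover WT with this morning's WT. If they agree, the mutant's D should be usable too.

Bigger pixels can worsen localization, so small confinement zones may not be recoverable. For a fair comparison today, bin the morning movies 2×2 in software and analyze everything alike, and reshoot the mutant unbinned if confinement matters. Later, have the script read binning from the metadata so this can't slip through again.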